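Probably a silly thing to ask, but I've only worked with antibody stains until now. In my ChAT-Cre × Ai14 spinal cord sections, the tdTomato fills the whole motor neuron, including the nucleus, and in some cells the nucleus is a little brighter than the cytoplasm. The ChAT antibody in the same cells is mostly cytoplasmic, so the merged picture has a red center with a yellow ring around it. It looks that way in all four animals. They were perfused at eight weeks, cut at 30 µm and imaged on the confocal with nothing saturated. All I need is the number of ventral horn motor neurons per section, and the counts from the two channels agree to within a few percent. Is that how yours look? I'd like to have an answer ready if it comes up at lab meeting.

Yes, that's how ChAT-Cre × Ai14 motor neurons normally look. The tdTomato in Ai14 is a soluble, untargeted protein, so it spreads throughout the cell, including the nucleus, which often looks a little brighter. The antibody detects ChAT itself, which is mainly cytoplasmic. You therefore get yellow where the two overlap and red in the center.

For lab meeting, you could say, "Cre switches on a free fluorescent protein that fills the cell, so the reporter shows which cells have expressed ChAT, while the antibody shows where the enzyme sits."

With the two channels agreeing to within a few percent, you have good evidence that they mark the same ventral horn cells, and you can carry on counting.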